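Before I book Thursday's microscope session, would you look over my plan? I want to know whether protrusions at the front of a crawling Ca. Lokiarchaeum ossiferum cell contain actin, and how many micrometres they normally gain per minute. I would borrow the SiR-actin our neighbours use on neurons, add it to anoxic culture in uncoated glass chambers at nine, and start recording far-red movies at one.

That dye's success in neurons is a poor guide, because SiR-actin, like FastAct_X, barely marks living L. ossiferum. Original FastAct labels its cell bodies and moving protrusions, so add that at nine, diluted 1:1,000. Read the signal as actin only if partner bacteria and undyed cells stay dark.

Your speeds need another chamber. Whatever the explanation proves to be, this organism's protrusions gain only around half as much length per minute in FastAct recordings. Book extra time on Thursday to measure unstained cells by phase contrast.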